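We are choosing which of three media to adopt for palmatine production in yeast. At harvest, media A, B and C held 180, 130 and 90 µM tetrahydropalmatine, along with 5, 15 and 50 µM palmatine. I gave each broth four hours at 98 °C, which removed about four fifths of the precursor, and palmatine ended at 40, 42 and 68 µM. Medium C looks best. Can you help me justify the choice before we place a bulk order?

These numbers cannot support the order yet, because the ranking may reverse when the reaction finishes. The precursor signal disappears at the start of a four-electron oxidation, whereas palmatine arrives slowly. Roughly four times as much may form by 36 hours. Also, C owes its lead to palmatine present at harvest: heating added 35, 27 and 18 µM to A, B and C.

First, assay each unheated broth for precursor, S0, and palmatine, P0. Calibrate to the highest possible titer, S0 + P0, which is 185 µM for A. In mg/L, use 0.99 × S0 + P0.

Second, and most importantly, follow every medium to its own endpoint. Prepare replicate capped aliquots with matching air headspace, heat at 98 °C, and collect at 0, 4, 12, 24, 36 and 48 hours. A medium is finished when palmatine stops climbing beyond replicate error between widely spaced samples. An extra hour or two cannot establish that, and 36 hours is only a planning figure.

Third, use the molar precursor and palmatine readings, S and P, to tabulate three quantities. Consumption is 1 − S/S0, net yield is (P − P0)/S0, and unaccounted material is S0 − S − (P − P0). Medium A has about 110 µM unaccounted for, twice as much as C. Regard it as possible palmatine until the curve flattens or falls.

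Fourth, test the explanation, since storage in partly oxidized forms is an inference. Late in the run, palmatine should rise by more than the precursor drops. You can also look for dihydro species at m/z 354.

Finally, choose on plateau titer and report net yield beside it. Do not apply one assumed yield to all three, because broths range from about a third to about 80% for reasons that remain untested. Repeat the series for the winner if production uses a different vessel, aeration or temperature.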